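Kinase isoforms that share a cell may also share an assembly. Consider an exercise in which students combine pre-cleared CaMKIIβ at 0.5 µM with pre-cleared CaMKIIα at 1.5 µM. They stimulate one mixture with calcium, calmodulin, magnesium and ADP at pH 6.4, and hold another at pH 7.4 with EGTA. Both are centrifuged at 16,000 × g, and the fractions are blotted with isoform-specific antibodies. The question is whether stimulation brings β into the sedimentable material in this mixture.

The force needed depends on what is being collected. When β self-associates alone, its clusters largely escape a 16,000 × g spin, probably because they are small or loosely packed, and detection calls for 100,000 × g. Here, however, α is present at 1.5 µM, a threefold excess. It forms readily sedimented clusters, and β comes down with it. The ordinary spin therefore suits the question, and the blots can be analyzed as they stand.

Measure the β signal in the pellet (P) and supernatant (S), allowing for the proportion of each fraction loaded. Calculate P/(P + S) for the stimulated and resting mixtures, and report both values and their ratio. Repeat the calculation for α to confirm that induction worked. A reproducible rise in the β fraction shows that stimulation brings it into the pelleting material.

State the conclusion for this mixture only. It does not measure the tendency of β to cluster by itself, and it should not be extended to dilute mixtures containing little α.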